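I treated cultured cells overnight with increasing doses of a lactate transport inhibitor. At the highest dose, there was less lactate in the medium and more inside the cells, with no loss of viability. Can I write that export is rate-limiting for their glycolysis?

That conclusion could blame export for a pH effect. Slight cytoplasmic acidification, from drug or spent medium, slows glycolysis directly, while accumulated lactate can largely overcome partial blockade. Findings vary across laboratories, so check your own line.

At every dose, record intracellular pH and measure permeability by lactate loading and rapid washout: multiply the initial alkalinization rate by intrinsic buffering capacity, then divide by [H⁺]in[lactate]in. Compare this with post-lag output over roughly 16 hours. Your interpretation is supported if both fall proportionally while intracellular pH holds steady.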